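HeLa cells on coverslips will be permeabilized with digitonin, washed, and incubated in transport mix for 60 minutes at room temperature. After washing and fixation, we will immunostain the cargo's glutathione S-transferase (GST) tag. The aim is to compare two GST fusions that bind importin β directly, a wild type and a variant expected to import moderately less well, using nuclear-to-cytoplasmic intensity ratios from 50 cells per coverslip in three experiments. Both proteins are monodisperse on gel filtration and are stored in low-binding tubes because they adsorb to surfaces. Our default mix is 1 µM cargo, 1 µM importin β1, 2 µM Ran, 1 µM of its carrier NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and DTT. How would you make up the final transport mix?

Both cargoes bind importin β directly, so importin α is unnecessary. Ran, NTF2 and an energy system supplying ATP and GTP support repeated import cycles, making equimolar receptor and cargo reasonable. Both fusions share GST's dimerization, which limits passive entry, and gel filtration argues against aggregation.

Monodispersity does not prevent adsorption, however. The proteins will leave their low-binding tubes for an hour against glass and extracted cells, in a mix containing neither cytosol nor a blocking protein. NTF2 is a carrier only in the sense that it transports Ran.

For an illustrative 50 kDa fusion, a 50 µL drop holds 2.5 µg of cargo in roughly 10 µg of total protein. A few square centimetres of surface can bind around 1 µg, so a sticky cargo could be appreciably depleted. More seriously, adsorbed cargo will be immunostained. Just 0.025 µg/cm² equals the cargo in a 5 µm layer of 1 µM solution, enough to inflate the signal measured over thin, washed cytoplasm. Equal sticking would compress the difference between the ratios, while unequal sticking could create one. BSA at 5 mg/mL would compete for these surfaces at about a hundredfold mass excess over cargo and is not expected to disturb transport.

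The ratio must also reflect how much import has occurred. Digitonin leaves the nuclear envelope intact, so antibodies need it opened after aldehyde fixation. In addition, a moderately slower variant could catch up if the wild type plateaus before 60 minutes, and nothing stated excludes this.

The final mix should therefore contain 1 µM cargo, 1 µM importin β1, 2 µM Ran, 1 µM NTF2 and the ATP/GTP energy system in the stated buffer, plus 5 mg/mL BSA, added before the cargo. A short wild-type time course should establish whether accumulation is still rising at 60 minutes, with the incubation shortened if it is not, and the fixed cells should be treated with 0.2% Triton X-100 before staining.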